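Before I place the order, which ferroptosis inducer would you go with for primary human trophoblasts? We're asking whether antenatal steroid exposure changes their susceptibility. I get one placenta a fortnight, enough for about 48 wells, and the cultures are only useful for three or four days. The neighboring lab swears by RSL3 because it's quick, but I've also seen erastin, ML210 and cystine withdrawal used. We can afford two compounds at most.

I'd order erastin and ferrostatin-1, and ask the neighbours for a little RSL3. Glucocorticoids can change erastin killing while leaving RSL3 killing untouched. In kidney tubular cells, dexamethasone can sensitise early and protect later, probably as iron storage in ferritin outweighs glutathione loss. Trophoblasts may differ, so check the direction at several times.

Let the cells attach overnight, give 100 nM dexamethasone or betamethasone for 24 hours, then add erastin. Sample a little medium for LDH release at about 16, 24 and 40 hours. Your 48 wells cover steroid and vehicle in triplicate across eight conditions: no inducer, five erastin doses from about 1.25 to 20 µM, the top dose with 1 µM ferrostatin-1, and a lysis control. You need the ferrostatin rescue to call the death ferroptosis. Keep timing identical between placentas, because the cells are syncytialising, and treat each placenta as one replicate. Freeze inducers in single-use DMSO aliquots.

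Check on the first placenta that erastin kills within your window. Cystine-free medium with dialysed serum tests glutathione supply without another compound, although it may also be slow. Primary trophoblasts are sensitive to GPX4 inhibition, so RSL3 (10 nM to 1 µM for 16 to 24 hours) is your fallback and comparator. If the neighbours can spare ferrostatin, buy RSL3 as your second compound. It has off-target effects at higher doses. ML210 is more selective than RSL3, and I'd switch to it if rescue is poor.

Record whether each mother received antenatal steroids, since prior exposure could blunt your comparison.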